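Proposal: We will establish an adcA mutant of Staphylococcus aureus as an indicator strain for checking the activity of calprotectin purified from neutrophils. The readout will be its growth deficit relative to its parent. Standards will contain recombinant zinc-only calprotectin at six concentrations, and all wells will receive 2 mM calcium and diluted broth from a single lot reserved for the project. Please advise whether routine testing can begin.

Review: Variation in broth zinc is the obvious objection, and reserving one lot answers it. Less obvious is that the standard and the samples bind different sets of substances. A living indicator responds to everything left in its medium, so two agents that share one activity need not lie on the same response curve.

The neutrophil protein withholds zinc, manganese and ferrous iron, while your standard withholds only zinc. The mutant obtains zinc through staphylopine, a metallophore of broad specificity, and the metals that the standard leaves behind probably impede this route. Thus the standard can open a gap between mutant and parent at a concentration where wild-type protein opens none, despite having half the zinc capacity. You could obtain a convincing calibration and then discard fully active preparations as dead. This pattern is established for only one strain and dose, but it threatens the premise of the assay.

Please postpone routine testing. Zinc-only calprotectin creates its own metal conditions, and no twofold correction will turn it into a wild-type standard. First run active wild-type protein against both strains, from no inhibition to strong inhibition of the parent. Use 38% tryptic soy broth in buffer with your calcium and 1 µM each of added manganese and zinc, and normalise each strain to its untreated growth. If the mutant tracks the parent, drop the deficit as your readout and calibrate inhibition of the parent against wild-type standards.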